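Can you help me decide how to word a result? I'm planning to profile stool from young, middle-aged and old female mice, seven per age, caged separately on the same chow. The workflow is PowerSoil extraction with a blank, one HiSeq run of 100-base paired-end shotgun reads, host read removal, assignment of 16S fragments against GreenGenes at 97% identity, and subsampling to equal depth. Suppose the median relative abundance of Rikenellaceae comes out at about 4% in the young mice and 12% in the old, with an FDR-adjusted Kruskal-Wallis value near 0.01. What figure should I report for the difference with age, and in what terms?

Your workflow measures each family's share of the classified 16S fragments in a sample. Subsampling equalises the number of reads, but the result remains a proportion, which can rise because the family expands or because others decline. Extraction efficiency and 16S copy number also affect the percentages, though all ages go through the same process. Short reads are generally adequate at family level, and separate caging makes each mouse an independent replicate.

Report a threefold higher median relative abundance in old mice, and give both medians so that readers can see the difference of about 8 percentage points. You could write:

"Median relative abundance of Rikenellaceae in stool was approximately threefold higher in old than in young female mice (12% versus 4% of classified 16S reads; n = 7 per group), and differed across the three age groups (Kruskal-Wallis test, FDR-adjusted p ≈ 0.01)."

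Add the middle-aged median and each group's interquartile range, ideally with a plot of individual mice. The Kruskal-Wallis value covers all three groups, so use Dunn's test if you want a p value specifically for young versus old. Keep the words "relative abundance", since you have not measured cells per gram, and prefer "higher in old mice" to "increased", since you sampled different animals at each age.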